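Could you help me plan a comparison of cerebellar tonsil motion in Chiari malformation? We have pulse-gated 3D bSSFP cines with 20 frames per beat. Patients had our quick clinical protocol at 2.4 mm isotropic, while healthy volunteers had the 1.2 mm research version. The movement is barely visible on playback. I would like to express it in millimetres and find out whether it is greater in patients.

Your protocols alone could make the patients look more mobile. Phase-based optical flow can recover these tiny shifts, but may overestimate them beyond about 1.8 mm, even after you equalize matrices and smoothing in millimetres. It works from brightness changes, and a large voxel straddling tonsil and cerebrospinal fluid may fluctuate in ways that mimic displacement. The evidence is qualitative and that cause is only suspected, so I cannot offer a rescaling.

1. Most importantly, reacquire the patients at 1.2 mm. Interpolation will not unmix their existing voxels.
2. Pad everything to one matrix and apply a six-orientation complex steerable pyramid, obtaining amplitude A and phase φ.
3. Repeat the cycle five times and keep cardiac harmonics one to four of the phase change Δφ.
4. Solve for u by minimizing Σ W·A²(∇φ·u − Δφ)² across orientations and the two finest levels, with a Gaussian window W of σ = 6 mm. Convert to millimetres.

Before using any old patient scans, image a volunteer repeatedly with both protocols. If the resolution gap exceeds rescan scatter, keep the datasets separate.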